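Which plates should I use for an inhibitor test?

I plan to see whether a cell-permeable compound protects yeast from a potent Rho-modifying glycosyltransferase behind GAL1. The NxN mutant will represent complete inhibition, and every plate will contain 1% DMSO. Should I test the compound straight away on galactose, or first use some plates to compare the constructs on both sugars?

Best answer: Your benchmark equates a disabled component with a missing one. Shutting something down commonly leaves a residue, and enough drive makes that residue substantial. T7 promoters in bacteria illustrate this: even saturating repressor leaves some output, and adding polymerase raises it.

Galactose provides the drive here. If slight activity in abundant NxN can halt growth, so could the enzyme that escapes a good inhibitor. You would reject a useful compound, and might doubt that catalysis matters at all.

Compare first. For these enzymes, glucose can already give wild-type inhibition, probably from promoter leak, while galactose can stop NxN too. Matching failures on galactose don't show independence from catalysis. Grow fresh transformants in selective glucose, normalise to an OD600 of 1.0, and spot fivefold dilutions beside empty vector. If only wild type is inhibited on glucose, test your compound there. If both grow on glucose and neither on galactose, seek an intermediate level with a titratable promoter.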